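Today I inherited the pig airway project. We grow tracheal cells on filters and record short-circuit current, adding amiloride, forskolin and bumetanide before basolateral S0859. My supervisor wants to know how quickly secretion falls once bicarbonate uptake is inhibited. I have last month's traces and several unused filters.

My instinct is to fit from addition, but an opposing current could distort that rate. In human bronchial cultures, S0859 causes a small, brief rise despite CFTR block. CaCCinh-A01 inhibits it, tentatively implicating calcium-activated chloride channels.

I'll look for it in CFTR-blocked pig filters against vehicle, then fit after any rise ends. Using CaCCinh-A01 instead requires showing that it removes the rise and spares CFTR current. I'll subtract the blocked trace only if it returns to baseline. Pig cultures can lose current to S0859 without CFTR, so subtraction could erase real inhibition.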